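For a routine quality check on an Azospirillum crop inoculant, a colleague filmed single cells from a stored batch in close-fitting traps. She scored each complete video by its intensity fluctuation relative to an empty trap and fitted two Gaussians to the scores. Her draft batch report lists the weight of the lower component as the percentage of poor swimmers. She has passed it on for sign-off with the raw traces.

Signing now could condemn good swimmers. Confined bacteria can cycle through vigorous and sluggish spells, so even a repeatable lower peak may exaggerate the number of poor ones. She should recompute the standard deviation in sliding 5-second windows, normalize to the empty trap, and split the pooled values between their modes. Only cells below that split nearly throughout belong in the slow count, with 90% of windows as an untested starting rule. Switchers, time spent slow, and filming duration should be listed separately. If longer footage keeps reducing the count, it is an upper limit.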